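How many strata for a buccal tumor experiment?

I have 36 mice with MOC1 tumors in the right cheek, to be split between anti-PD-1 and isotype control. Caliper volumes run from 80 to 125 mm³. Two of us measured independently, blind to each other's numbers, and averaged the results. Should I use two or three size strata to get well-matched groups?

Neither will ensure a match. At that size, cheek readings include so much normal tissue that some of your mice may have hardly any tumor. Both measurers share that bias, so averaging preserves it.

Get a head CT before assigning anyone. Calculate tumor volume by automated subtraction of the mirrored healthy side, enroll mice exceeding what tumor-free animals score, and randomize within blocks of that volume.

If you have no scanner, randomize all mice on a fixed post-implantation day and compare absolute sizes later, without normalizing to today's numbers.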